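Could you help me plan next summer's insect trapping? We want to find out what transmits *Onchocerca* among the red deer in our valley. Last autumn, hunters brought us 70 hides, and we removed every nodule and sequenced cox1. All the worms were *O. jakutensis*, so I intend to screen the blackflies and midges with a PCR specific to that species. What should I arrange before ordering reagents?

Check your species list first. Skinning takes *O. jakutensis* nodules away with the hide but tends to leave *O. flexuosa* in the back-muscle fascia, so your PCR could ignore a common parasite.

Meet the hunters at skinning, before any trimming. Search each inner hide and its matching carcass, covering the fascia from shoulder blades to sacrum and the thighs. Record where each nodule lay, and identify worms from both surfaces by morphology and cox1. Then choose your PCR targets. If you must order sooner, cover *O. flexuosa* too.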